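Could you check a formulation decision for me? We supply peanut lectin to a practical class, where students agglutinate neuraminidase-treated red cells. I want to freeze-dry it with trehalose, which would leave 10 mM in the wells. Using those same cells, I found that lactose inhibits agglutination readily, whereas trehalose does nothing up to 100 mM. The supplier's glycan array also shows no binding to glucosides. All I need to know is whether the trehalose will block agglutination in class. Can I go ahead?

Yes, you can. Negative array and inhibition results mislead when they are taken to mean that a free sugar binds nowhere on a protein. A separate pocket that buries the anomeric hydroxyl cannot accept a tethered sugar, and filling it need not displace the reporter. Excluding such a pocket takes a direct measurement in solution.

Your question, however, concerns only the sites that hold red cells, and you tested those with the cells the students will use, at ten times the working trehalose concentration. Calorimetry would not change your decision.

1. Freeze-dry a small batch and reconstitute it as the class will.
2. Make twofold dilutions beside untreated lectin, keeping trehalose at 10 mM in the test wells.
3. Include cells with buffer alone, with trehalose alone, and with lectin plus lactose.
4. Accept the batch if the titres agree within one dilution, lactose still inhibits, and cells without lectin settle normally.

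In the preparation sheet, write that trehalose did not inhibit agglutination at concentrations up to 100 mM.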